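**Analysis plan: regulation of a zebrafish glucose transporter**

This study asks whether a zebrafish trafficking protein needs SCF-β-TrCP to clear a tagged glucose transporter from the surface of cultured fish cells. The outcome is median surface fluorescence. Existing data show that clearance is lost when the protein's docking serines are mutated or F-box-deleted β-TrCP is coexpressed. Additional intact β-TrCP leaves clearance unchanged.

These observations will count only toward motif dependence, because mutation and masking can both displace other binders.

The primary contrast will be wild-type versus mutant protein in parental cells, cells with every β-TrCP paralog knocked out, and receptor-restored cells. Fluorescence will be divided by each background's vector-only value. We will declare ligase dependence if knockout erases the contrast and restoration recovers it. A remaining contrast will support a ligase-independent motif function.

Persistence after knockdown, which is incomplete, will not establish independence. Precedent is limited and inconsistent, making verification in fish cells necessary.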